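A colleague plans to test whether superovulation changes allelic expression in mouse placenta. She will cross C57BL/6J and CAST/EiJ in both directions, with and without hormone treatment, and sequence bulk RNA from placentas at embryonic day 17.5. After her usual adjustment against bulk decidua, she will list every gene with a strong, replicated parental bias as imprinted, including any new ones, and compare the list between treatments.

Accepting every strong, corrected bias is customary, but it risks counting the mother's transcripts as fetal. In late mouse placenta, strong maternal bias survives correction against bulk maternal tissue in some genes expressed by maternal cells near invasive trophoblast. Contamination is the likely cause, although some may really be imprinted. Reciprocal crosses cannot decide, because maternal cells mimic imprinting in both directions. She should report novel maternal autosomal calls separately as unresolved, and leave them out of the superovulation comparison until their bias is confirmed in fetal transcripts.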